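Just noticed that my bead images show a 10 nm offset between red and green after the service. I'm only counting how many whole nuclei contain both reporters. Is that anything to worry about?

No, carry on counting. A nucleus is several microns across, so a 10 nm offset is hundreds of times smaller and can't change whether you score it as containing both reporters. It is also smaller than a typical confocal pixel and well within normal alignment, so there's nothing to correct.

Since the microscope has just been serviced, run a familiar control sample to check that brightness hasn't changed, particularly if you use fixed thresholds to call nuclei positive. Keep the bead images too, in case you later measure nanoscale distances between the channels.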